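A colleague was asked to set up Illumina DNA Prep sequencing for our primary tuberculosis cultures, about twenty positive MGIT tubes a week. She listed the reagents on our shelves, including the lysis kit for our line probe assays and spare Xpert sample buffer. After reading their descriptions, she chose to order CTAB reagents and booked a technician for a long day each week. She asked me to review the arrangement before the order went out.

Pilot the line probe kit, GenoLyse, before ordering. Its alkali denatures DNA, which seems to rule out tagmentation, yet purified extracts can sequence about as well as CTAB extracts. Lyse washed, heat-inactivated cells, ethanol-precipitate the supernatant, and clean with an equal volume of AMPure XP beads. Leave out Xpert buffer, whose extracts can show high yields and still fail library preparation. Screen by PCR for a roughly 600 bp mycobacterial target, then compare libraries, mapping and depth with CTAB. The evidence is limited, so include your own low-yield cultures.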